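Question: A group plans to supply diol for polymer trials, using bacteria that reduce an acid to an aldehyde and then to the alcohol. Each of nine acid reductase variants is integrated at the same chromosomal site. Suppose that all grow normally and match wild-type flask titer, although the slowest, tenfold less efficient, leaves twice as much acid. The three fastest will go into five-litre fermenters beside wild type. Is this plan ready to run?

Model answer: Plasmid loss is the usual fear on scaling up, but these genes are on the chromosome.

The weaker point is that every candidate comes from the top of a range. Driving a process harder often helps only until a competing outcome takes over. Actin filaments propelled by motors on a surface, for instance, form rings best at moderate density. Adding more gives fewer rings, probably because crowding holds them in straight streams.

Here the competing outcome would be aldehyde accumulating faster than it is removed. It can damage cells, or be oxidised back to acid at the cost of ATP and NADPH. Leftover acid may thus mean too much activity as well as too little, and flasks, with their lower flux, may conceal the harm. The group risks overestimating its diol supply and discarding its best strain.

The shortlist should change, because a far slower variant with unremarkable flask results can give the highest fermenter titer. The evidence is limited, so this calls for a spread of activities. Calculate v = kcat × S/(Km + S) over plausible substrate concentrations, and compare kcat/Km too. Beside wild type, run the best flask producer, the slowest variant and one in the widest remaining gap. Track diol, acid and biomass, then replicate the winner and test it in fed-batch.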